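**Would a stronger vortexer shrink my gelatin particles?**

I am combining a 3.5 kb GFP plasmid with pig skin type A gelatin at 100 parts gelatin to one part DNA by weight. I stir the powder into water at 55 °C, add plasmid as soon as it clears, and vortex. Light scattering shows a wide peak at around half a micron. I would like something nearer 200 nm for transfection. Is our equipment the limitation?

**Best answer**

Keep your vortexer and set a second bath to 37 °C. Gelatin dissolves well at 55 °C, but meeting DNA at that temperature makes it form much larger, less even particles. Cooling first should roughly halve your diameter. The reason may be that tight packing requires helices that melt above about 40 °C, though this is unproven.

Put both tubes in the new bath until they reach temperature. Pipette plasmid at 100 µg/mL into the same volume of gelatin, then give it a minute on the highest vortex setting. Stick with unsalted, purified water at about pH 6.

Next, try ratios between 20:1 and your present 100:1. For instance, 3 mg/mL gelatin gives 30:1. Find where zeta potential crosses zero and work a little to one side, since neutral complexes aggregate. Confirm the size at the exact ratio you choose, looking for 150–200 nm and polydispersity near 0.2.

Your hot bath is still useful afterward. To help the assembled particles survive medium without chemical crosslinking, give them four rounds of 30 minutes at 55 °C followed by 5 minutes in ice water.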